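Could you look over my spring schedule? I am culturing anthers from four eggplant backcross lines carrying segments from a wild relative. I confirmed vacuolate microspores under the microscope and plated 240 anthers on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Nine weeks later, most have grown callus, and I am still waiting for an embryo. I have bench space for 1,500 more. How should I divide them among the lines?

Hold back the 1,500 and test another induction medium. Some genotypes turn well-staged anthers into callus on C medium, so a larger batch will probably just give more callus. The same plants may form embryos directly, within a month, on an auxin-free medium.

1. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.
2. Chill buds from young plants for 24 hours at 4 °C, then surface-sterilise them.
3. For each line, plate three dishes of 15 anthers on this medium and three on C, concave side down.
4. Give them eight dark days at 35 °C, then 25 °C with 16 hours of diffuse light daily.
5. After induction, subculture every 15 days on R medium with 0.1 mg/L kinetin.
6. Inspect from the first week, counting embryos and callus separately.

The evidence comes from just one family, so let these dishes decide. Then allocate anthers to each line by dividing its embryo target by its normal embryos per plated anther on the better medium.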